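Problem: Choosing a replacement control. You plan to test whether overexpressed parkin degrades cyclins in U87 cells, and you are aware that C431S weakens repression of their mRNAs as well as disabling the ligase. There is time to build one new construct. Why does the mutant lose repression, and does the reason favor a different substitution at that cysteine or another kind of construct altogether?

Cause: The reason is unsettled. The substitution might harm parkin's transcriptional function directly, or repression might need ligase activity. Another substitution therefore cannot be counted on to preserve repression.

Action: Leave the cysteine intact and build parkin with an N-terminal nuclear export signal. In U87, this fusion leaves cyclin A and B transcripts unrepressed and lowers cyclin B protein, but not cyclin A. Confirm its redistribution, reduce wild-type expression to match the much scarcer fusion, and compare mRNA and protein from both against empty vector.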